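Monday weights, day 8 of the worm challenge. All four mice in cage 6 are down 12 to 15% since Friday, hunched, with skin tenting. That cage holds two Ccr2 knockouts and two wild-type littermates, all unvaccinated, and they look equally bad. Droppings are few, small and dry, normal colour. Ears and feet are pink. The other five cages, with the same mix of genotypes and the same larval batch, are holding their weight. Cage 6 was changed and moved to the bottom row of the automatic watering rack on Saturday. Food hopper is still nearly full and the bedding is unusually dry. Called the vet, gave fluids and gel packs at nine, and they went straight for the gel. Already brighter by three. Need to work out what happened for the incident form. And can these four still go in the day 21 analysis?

This is almost certainly dehydration from loss of water access after Saturday's move. Dry bedding, uneaten food and rapid recovery with fluids all fit. Both genotypes are equally affected and the other cages are well, with no sign of bleeding.

For the form, I need to check these today:

1. Was the cage fully docked, with the valve within reach? I'll photograph it before reseating it.
2. Does the valve flow when pressed? If it alone is dry, it needs replacing.
3. Are neighbouring positions dry too? That suggests an airlocked or disconnected line needing flushing or reconnecting.

I'll record suspected water deprivation for up to about 48 hours, with the weights, weekend checks, treatment and response, and propose testing valves after every move. Meanwhile, they get a bottle, gel and daily weighing against our humane endpoints. If they aren't regaining weight tomorrow, I'll call the vet back. Separately, with H. polygyrus, unvaccinated Ccr2 knockouts can die with gut bleeding as larvae emerge, so for that worm I'd keep checking every cage for pallor and black droppings through day 10.

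The four can continue to day 21 if the vet agrees, but I'll leave them out of the primary analysis. Dehydration and fasting at this stage could alter both immunity and worm burden, even if weights recover. I'll document that decision now, before seeing counts, and report a sensitivity analysis including them. That costs two unvaccinated mice per genotype, so I'll check power and, if needed, add a balanced block to the next challenge.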